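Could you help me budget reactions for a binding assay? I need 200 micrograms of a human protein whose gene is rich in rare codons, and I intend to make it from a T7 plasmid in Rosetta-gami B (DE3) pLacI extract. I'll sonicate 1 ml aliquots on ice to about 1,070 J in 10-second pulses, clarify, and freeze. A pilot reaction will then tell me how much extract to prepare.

Settle the extract before budgeting, because your pilot could understate the achievable yield. At 1,070 J/ml, lysate is over-sonicated, and run-off improves its output of sfGFP and filaggrin. Your protein needs its own check. Prepare lysates at 540 and 1,070 J/ml. Freeze a third of each directly, only re-spin another third (12,000 RCF, 10 minutes, 4°C), and give the rest run-off, meaning 1 hour at 37°C before that spin. Compare yields of your target. Budget from the best preparation, choosing the higher energy only if it reproducibly beats the lower.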